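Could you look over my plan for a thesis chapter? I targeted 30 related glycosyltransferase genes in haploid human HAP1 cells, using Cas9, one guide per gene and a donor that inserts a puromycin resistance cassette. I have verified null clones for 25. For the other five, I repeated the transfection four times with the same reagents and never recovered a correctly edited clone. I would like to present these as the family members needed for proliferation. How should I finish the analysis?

Present those five as "Undetermined (no edited clones recovered)" for now. A weak guide, a faulty donor or a locus that silences the cassette would give the same result as a lethal knockout. Your repeats make bad luck unlikely, but they carried any such defect along each time.

First, estimate how often your procedure fails on genes known to be dispensable in HAP1, using reagents designed in the same way. Call that fraction f. A small control set will give only a loose estimate. Compare 30 × f with your five failures. If f were 0.15, you would expect four or five even with no essential genes in the panel.

Second, work out what one failure tells you. If a fraction p of the family is essential, and essential genes never give nulls, the probability that a failed target is essential is p / [p + (1 − p)f]. Supposing p is 0.05 and f is 0.15, that is about a quarter. Enzymes with overlapping activities may well have such a low p.

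Third, search for sequence-verified knockouts in your cell line under similar conditions. Keep pooled screen scores and RNA interference results in their own column, as neither settles an individual gene.

Fourth, and most importantly, remove each unresolved gene from cells that are already growing. You could use new guides to flank a critical exon with loxP sites and then induce Cre. Confirm excision by PCR and protein loss where you can detect it. Follow growth for several passages beside uninduced cells and a Cre-only control, ideally in two independent clones.

Finally, call a gene essential only if its verified loss stops proliferation. If the cells keep dividing, call it dispensable in your culture conditions and report any slowing separately. Whatever you have no time to test stays undetermined and outside the chapter's count of essential genes.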